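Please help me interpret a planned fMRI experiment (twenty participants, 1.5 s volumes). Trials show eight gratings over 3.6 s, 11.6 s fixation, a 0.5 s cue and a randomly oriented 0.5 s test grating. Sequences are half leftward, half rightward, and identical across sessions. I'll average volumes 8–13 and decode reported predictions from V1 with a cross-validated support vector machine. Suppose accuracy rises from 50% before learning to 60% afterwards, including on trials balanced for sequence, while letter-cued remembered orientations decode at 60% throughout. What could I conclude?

Let's follow the signal along the timeline. The gratings end at 3.6 s, the cue arrives at 15.2 s and the test at 15.7 s. Counting from trial onset, volumes 8–13 cover about 10.5–19.5 s.

Our average therefore includes the haemodynamic tail of the sequence. Learning ties reports to sequences, so that tail could become decodable without any prediction signal. But equal numbers of each orientation limit it, and once each sequence contributes equally to both labels, it cannot tell them apart. We still get 60% there, so this explanation fails.

At the other end, we catch the earliest response to the test grating. It contributes weakly to about one volume in six, and its orientation is random. Any leakage through its influence on reports should also have appeared before learning, when we got chance.

Finally, the signal passes through the scanner and classifier. Steady 60% decoding of remembered orientations argues against a general gain in sensitivity.

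We can conclude that, after learning, V1 activity carries modest information about the orientation people report predicting, beyond the sequence shown. That supports a learned, internally generated expectation signal. It does not show that V1 computes the prediction, since feedback through attention or imagery could deliver it.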